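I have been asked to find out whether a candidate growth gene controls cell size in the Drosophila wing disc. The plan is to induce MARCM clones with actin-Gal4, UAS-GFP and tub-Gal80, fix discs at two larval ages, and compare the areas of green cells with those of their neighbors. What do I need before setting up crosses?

I need to know that green means mutant. In one set of stocks with these components, fixed, antibody-stained ovaries show apparently leaky follicle cell GFP from stage 6. Anything similar here would dilute my size difference. That isn't established for discs, so I'll check larvae lacking only FLP, matching Gal80 copies, heat shock, temperature, dissection, staining and imaging. At ages where these stay dark and experimental discs show clones, I'll measure green cells. Otherwise, I'll mark clones by nuclear RFP loss, handle discs gently and exclude damaged patches, which could mimic clones.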